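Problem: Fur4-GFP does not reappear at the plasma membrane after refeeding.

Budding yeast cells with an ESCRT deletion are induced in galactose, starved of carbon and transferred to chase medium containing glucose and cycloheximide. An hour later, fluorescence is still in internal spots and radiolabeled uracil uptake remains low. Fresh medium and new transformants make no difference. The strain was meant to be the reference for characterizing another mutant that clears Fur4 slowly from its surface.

The likely cause is the cycloheximide. At 0.1 mg/ml, it prevents detectable Fur4 recycling even in vps37Δ cells, which otherwise return the permease within an hour. Remove it from the standard chase medium and limit synthesis through the promoter.

First, restore the recycling assay.

1. Use vps37Δ as the positive control. Wild type is unsuitable because it sends Fur4 to the vacuole.
2. Induce with galactose for about 90 minutes, then repress with glucose for 20 minutes. Record uptake.
3. Withdraw carbon for about 60 minutes, until the surface signal is gone.
4. Divide the culture. Give one half glucose alone and the other glucose plus 0.1 mg/ml cycloheximide.
5. Take images and measure uptake at about 3, 10, 30 and 60 minutes. Calculate 100 × uptake / pre-starvation uptake.
6. Confirm that surface signal and activity return only in the drug-free half.

Next, use the drug deliberately to diagnose the slowly clearing mutant.

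7. Induce and repress fresh mutant and wild-type cultures, leaving Fur4 at the surface.
8. Treat separate portions with 40 µg/ml uracil or with cycloheximide. Both trigger endocytosis, but only uracil allows recycling. Sample for up to two hours.
9. Plot the percentage of initial uptake in cycloheximide on a log axis against time. The slopes estimate internalization rates.
10. Read slower loss in cycloheximide as impaired internalization. Read normal loss in cycloheximide with delayed clearance in uracil as increased recycling, possibly from faulty multivesicular body sorting.
11. Since the triggers differ, corroborate a recycling diagnosis. Surface Fur4 should be ubiquitinated normally, and the mutation should not increase an ESCRT mutant's 5-fluorouracil sensitivity.

Matching slopes can conceal a small internalization defect. Evidence for the block is limited to one cargo, strain and dose over one hour, so repeat the split-culture test if you change any of these or the inhibitor. The mechanism is unknown, and the block does not establish that recycling needs a newly synthesized protein.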